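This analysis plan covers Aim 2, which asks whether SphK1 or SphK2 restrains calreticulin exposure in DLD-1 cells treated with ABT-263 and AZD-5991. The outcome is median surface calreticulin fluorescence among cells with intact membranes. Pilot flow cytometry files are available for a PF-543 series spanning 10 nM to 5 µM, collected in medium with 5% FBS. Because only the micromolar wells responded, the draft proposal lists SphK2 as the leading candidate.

The pilot medium contained ordinary serum, an outside source of sphingosine-1-phosphate (S1P). That supply could conceal complete SphK1 inhibition, so the pilot will not be used to assign an isoform.

The primary analysis will use cultures plated for 24 hours, rinsed, and treated in 5% delipidated FBS. Lot-matched ordinary FBS will be the comparator. Both arms will receive the PF-543 series for 20–24 hours, with and without a stimulus adjusted to be submaximal in that arm.

Enhancement will equal the signal with stimulus plus PF-543 divided by the signal with stimulus alone in the same medium. The primary contrast will be 100 nM, with 5 µM classed as nonselective.

Nanomolar enhancement after delipidation will support SphK1 inhibition as sufficient under those conditions. A persistent micromolar requirement, despite verified SphK1 inhibition, will favor SphK2 or another target.

Because evidence for masking is limited and delipidation changes more than S1P, we will test whether albumin-bound S1P, restored to the ordinary medium's measured level, suppresses enhancement. Genetic confirmation will also use delipidated serum.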